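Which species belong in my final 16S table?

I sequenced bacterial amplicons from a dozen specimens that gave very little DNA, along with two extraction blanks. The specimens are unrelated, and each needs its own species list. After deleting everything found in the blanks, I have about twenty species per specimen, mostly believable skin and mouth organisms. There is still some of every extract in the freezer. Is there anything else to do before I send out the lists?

Best answer: Yes, go back to the counts before deletion. Most reagent contaminants average one template copy per PCR or fewer, so chance can put them in a specimen while sparing both blanks. Many are precisely those believable skin and mouth organisms.

Split your blank extracts before PCR and check that the replicates share a dominant contaminant. If so, it can show you the background level inside each specimen.

Drop clusters under about 50 reads and list each blank's five most abundant contaminants. In each specimen, find the most abundant of these and call its abundance there C.

- Accept taxa above C, even if the blanks contain traces of them.
- Label taxa from 0.2 × C to C "likely", provided no blank contains them.
- Omit everything lower, however clean the blanks look.

The 0.2 is a starting value to check with a diluted mock community, and you will lose some scarce real organisms. For low-load specimens lacking a consistent dominant contaminant, run replicate PCRs and keep only recurring taxa that the controls cannot explain.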